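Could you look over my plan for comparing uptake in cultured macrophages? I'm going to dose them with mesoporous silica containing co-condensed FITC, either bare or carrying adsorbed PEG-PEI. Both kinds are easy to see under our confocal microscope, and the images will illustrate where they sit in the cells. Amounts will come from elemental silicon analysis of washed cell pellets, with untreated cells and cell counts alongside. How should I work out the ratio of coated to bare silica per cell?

Take the ratio directly from your silicon results. Adsorbed PEG-PEI makes this kind of silica roughly 5 to 20 times dimmer in HEPES at pH 7.2, which matters when fluorescence is converted into particle amounts. Your amounts come from silicon, which does not depend on how brightly the dye shines, and your images only show location.

Divide each pellet's silicon by its cell count, subtract the value for untreated cells, and divide the coated result by the bare one. Report that ratio of cell-associated silica, and present the images as planned.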